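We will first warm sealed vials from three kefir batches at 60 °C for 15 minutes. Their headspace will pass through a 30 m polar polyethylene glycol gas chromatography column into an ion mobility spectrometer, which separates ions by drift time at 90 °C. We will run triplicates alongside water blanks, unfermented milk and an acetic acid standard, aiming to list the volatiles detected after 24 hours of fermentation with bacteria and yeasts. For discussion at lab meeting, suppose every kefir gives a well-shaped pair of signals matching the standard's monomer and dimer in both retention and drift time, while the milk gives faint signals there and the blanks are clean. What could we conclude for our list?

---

Matching the standard in both retention and drift time gives us two different physical grounds for calling this acetic acid. The monomer and dimer come from the same compound, with the dimer favoured as concentration rises, so they count as one entry. Could something else from the yeasts imitate them? Ethyl acetate can fragment to protonated acetic acid, and abundant ethanol can compete for charge, but both leave a polyethylene glycol column well before the acid. Ionisation happens after that separation, so neither should give a well-shaped pair at this position.

Warming the vials could drive chemistry as well as release vapour, and the obvious route is hydrolysis of acetate esters. However, kefir sits around pH 4.5, where both acid and base catalysis are weak, so 15 minutes at 60 °C should convert very little. Microbes and enzymes may stay active briefly as the vial warms, but that adds only minutes to 24 hours of the same metabolism. Heating ordinary milk components is also an unlikely explanation, given how faint the milk signals are.

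The instrument itself could contribute, since acids can linger on surfaces and polyethylene glycol can shed oxidation products. Either source should also show up in the water blanks, and those are clean. The 90 °C drift temperature affects clustering and the balance of monomer to dimer, but the standard experiences the same conditions, so the match holds.

That leaves the faint signals in milk, which normally contains a little acetate. Kefir's acidity shifts more of it into the volatile form: with a pKa of 4.76, about 1% is undissociated at pH 6.7, against roughly 65% at pH 4.5. This would matter for turning signal ratios into amounts produced, but our list only claims what is detected after fermentation.

We can confidently list acetic acid as detected in the headspace of all three kefir batches at 24 hours, identified against an authentic standard, and go ahead as planned.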